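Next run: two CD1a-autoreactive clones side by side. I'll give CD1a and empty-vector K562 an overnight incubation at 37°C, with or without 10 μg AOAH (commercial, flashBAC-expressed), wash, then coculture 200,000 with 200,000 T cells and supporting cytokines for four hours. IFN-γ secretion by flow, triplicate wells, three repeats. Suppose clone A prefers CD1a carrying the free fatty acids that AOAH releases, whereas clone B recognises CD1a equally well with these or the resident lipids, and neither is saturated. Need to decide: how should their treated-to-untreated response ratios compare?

Each ratio compares a clone with itself, so differences in intrinsic IFN-γ output largely cancel. With neither response saturated, adding preferred fatty acids to CD1a should raise clone A's response, while exchanging equally recognised lipids should leave clone B's unchanged.

Treated cells also receive whatever accompanies the enzyme, including possible insect-cell or baculoviral proteins. To explain a selective increase, a contaminant would have to survive washing and favour clone A in a CD1a-dependent way within four hours. That is unlikely. General stimulation should show up in the empty-vector wells or clone B, although catalytically inactive AOAH would be needed to attribute the effect formally to catalysis.

Additive background does not cancel in a ratio. Cytokine-driven secretion pulls ratios towards one, but would hide the difference only if it dominated the CD1a-dependent signal. The matched empty-vector wells measure this directly.

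Clone A should therefore have the higher ratio, above one, with clone B near one. Calculate each as treated CD1a minus treated empty vector, divided by untreated CD1a minus untreated empty vector, provided that denominator is clearly above zero. The size of A's increase depends on how much resident lipid is replaced.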